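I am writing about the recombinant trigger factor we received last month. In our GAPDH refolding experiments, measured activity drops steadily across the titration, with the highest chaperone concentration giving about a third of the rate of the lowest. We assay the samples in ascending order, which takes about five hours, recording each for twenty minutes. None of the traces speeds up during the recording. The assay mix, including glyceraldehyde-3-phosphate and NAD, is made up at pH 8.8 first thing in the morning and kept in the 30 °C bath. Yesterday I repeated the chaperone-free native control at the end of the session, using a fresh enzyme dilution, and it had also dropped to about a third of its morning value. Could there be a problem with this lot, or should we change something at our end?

Your assay mix is almost certainly decaying, since the chaperone-free control fell just as far. Glyceraldehyde-3-phosphate is unstable at pH 8.8 and 30 °C, and NAD also deteriorates in alkali, though more slowly. Assaying in ascending order makes that decay look like inhibition by trigger factor.

Keep both as separate stocks on ice, neutral to slightly acidic, and warm only the buffer. Add them to each cuvette just before the enzyme. Randomise the sample order and run a native control hourly. Your traces show no lag, but recheck the highest chaperone sample in fresh mix before shortening the recordings, since excess trigger factor can delay GAPDH assembly. If it speeds up, record past the lag and use each trace's steepest linear segment.

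To confirm the decay, compare native enzyme in aged and fresh mix, then assay the lowest and highest chaperone samples back to back in fresh mix. The titration needs repeating, but nothing here implicates the lot.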